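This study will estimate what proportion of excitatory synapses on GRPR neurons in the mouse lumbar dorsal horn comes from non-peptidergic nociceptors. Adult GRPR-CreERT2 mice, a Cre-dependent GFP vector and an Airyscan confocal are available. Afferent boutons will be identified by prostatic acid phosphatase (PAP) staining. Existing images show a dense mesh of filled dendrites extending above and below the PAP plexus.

**Synapse definition.** We will count virally expressed PSD95-tagRFP puncta. Conventional Homer staining is very weak at many synapses on these neurons, so it would lower the total and could bias the input fraction in either direction. Neither bright adjacent puncta nor normal Homer1 mRNA will be accepted as validation, since both coexist with this unexplained weakness.

**Labelling.** Each 300 nl injection will contain 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP, delivered at 30–40 nl/min, 400 µm from the midline and 300 µm deep. Tamoxifen will follow on day four or five, and perfusion with 4% formaldehyde at about day 18.

**Imaging.** Sections cut at 60 µm will be stained for GFP and PAP, with red reserved for the tag. Some will also receive Homer antibody. Stacks will be acquired at 0.3 µm spacing through a 63×/1.4 objective.

**Sampling.** Only dendrites carrying both constructs will qualify. An observer unable to see PAP will select the spine or shaft punctum nearest the lower left corner of each 3 µm grid square. At least 100 will be taken per region, from several regions and sections per animal.

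**Calculation.** PAP will then be displayed. The within-plexus fraction will equal apposed puncta divided by selected puncta. Multiplying this by the share of all the cells' tagged puncta lying in the plexus will give each mouse's overall fraction.

**Controls and limits.** We will verify that most spines contain tagRFP and report the proportion of tagged puncta without Homer. Dendrites with Homer but no tag will be excluded as probably lacking that vector. Overexpression can change synapse size and number, and complete detection is unproven. We will therefore check that puncta face glutamatergic boutons and compare spine density against mice given GFP alone.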